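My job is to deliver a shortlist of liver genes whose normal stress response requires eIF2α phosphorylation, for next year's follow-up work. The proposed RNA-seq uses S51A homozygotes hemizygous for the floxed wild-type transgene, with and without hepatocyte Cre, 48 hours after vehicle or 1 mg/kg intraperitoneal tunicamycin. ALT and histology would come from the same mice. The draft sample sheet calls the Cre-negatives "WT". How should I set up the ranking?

The whole ranking depends on that "WT" column, and those mice aren't wild type. They look fine untreated, but this dose causes extensive hepatocyte death and kills them within three days. At 48 hours I could be using dying liver as my reference. A gene that responds poorly in both groups could vanish from my shortlist.

High eIF2α read counts won't settle anything. The transgene multiplies total liver mRNA while adding less than half again to the protein. Insufficient wild-type protein is the likely trouble, but uneven expression is possible too.

I need Cre-negative heterozygous carrier littermates in both treatment arms. I'll fit genotype, treatment and their interaction, then rank genes by how the deleted livers' response differs from the heterozygotes'. Rescued homozygotes get their own genotype level, as possible partial loss-of-function mutants. The contrast with them tells me only what hepatocyte deletion changes.

I'll ask for the extra littermates now, try collection at 24 hours or sooner, and look at ALT and histology before committing samples to sequencing.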